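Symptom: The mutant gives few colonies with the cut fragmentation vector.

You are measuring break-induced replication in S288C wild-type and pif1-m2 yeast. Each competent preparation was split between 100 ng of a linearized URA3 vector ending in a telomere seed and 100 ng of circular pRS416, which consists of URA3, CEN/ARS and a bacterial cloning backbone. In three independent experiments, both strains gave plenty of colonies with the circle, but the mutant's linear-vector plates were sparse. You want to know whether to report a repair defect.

Calculate the usual ratio for each strain and experiment. Divide each colony count by the fraction plated, then divide the linear-vector value by the pRS416 value. Express the mutant's efficiency relative to that of wild type from the same experiment, and report the mean and spread.

The denominator would be in doubt if the circle carried a telomere seed, as a fragmentation vector with an added origin does. Such a circle can fail to transform pif1-m2 despite needing no repair, probably because of the repeats, and the ratio then becomes inflated or undefined. Here the seed is present only on the linear vector. The pRS416 circle has no telomeric sequence, shares the marker and was used for both strains, so no replacement control or repeat measurement is needed.

The well-populated control plates show that the mutant cells were competent. A consistently lower ratio therefore supports reduced break-induced replication. A few remaining colonies are compatible with that reading, probably because some Pif1 still reaches the nucleus in pif1-m2.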